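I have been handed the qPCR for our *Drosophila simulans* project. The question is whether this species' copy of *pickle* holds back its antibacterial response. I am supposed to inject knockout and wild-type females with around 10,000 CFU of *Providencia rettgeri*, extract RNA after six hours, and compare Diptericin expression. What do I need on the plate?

A heavy infection read at six hours catches my eye. In *D. melanogaster* females, that is where Diptericins miss Pickle or Pirk loss and *Attacin D* exposes it. I will therefore assay both in each cDNA, with unchallenged controls, relative to infected wild type. Labs get differing results, and my species is different, so I need a known derepressed line, ideally a *simulans pirk* mutant. If its *Attacin D* exceeds infected wild type, that becomes my main readout. If nothing reveals that line, I will try another time or dose before calling the knockout normal.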